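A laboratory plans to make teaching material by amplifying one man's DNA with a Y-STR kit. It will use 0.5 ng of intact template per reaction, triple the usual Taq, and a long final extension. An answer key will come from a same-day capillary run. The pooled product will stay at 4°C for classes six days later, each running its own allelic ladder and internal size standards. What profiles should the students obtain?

Variation in migration between runs is the obvious worry, but the ladders and standards correct for that. They cannot correct for a material being characterised on one day and used on another while its ingredients remain active. Under those conditions the form first recorded tends to decline as others arise. Purified protein complexes show the pattern by a different route: some come apart and regroup, so the assay receives a mixture that the purification never selected.

In this case the key records the A-tailed allele, N, while the students receive whatever six more days with polymerase make of it. They may see split or longer peaks, and be marked wrong for reading their traces correctly.

The reaction need not stop at one added A. Taq probably supplies a second untemplated base, and at susceptible loci N+1 reaches roughly 20–35% of the height of N after four to six refrigerated days. Extra enzyme and long extension both promote it, although some kits show none. Reduce both to the minimum that eliminates N−1, take the aliquot for the key, and immediately freeze the rest in class-sized portions at −20°C. Thaw each just before its class.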